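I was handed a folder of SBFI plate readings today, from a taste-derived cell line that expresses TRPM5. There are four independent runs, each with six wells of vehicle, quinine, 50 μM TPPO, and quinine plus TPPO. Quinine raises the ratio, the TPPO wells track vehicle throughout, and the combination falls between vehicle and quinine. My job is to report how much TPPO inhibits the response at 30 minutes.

Can I read this as ordinary inhibition? That goes wrong when a blocker moves the signal by itself. At 500 μM in HGT-1 cells, TPPO raises the SBFI ratio about as much as caffeine does, which can conceal a real TRPM5 contribution. With a shift like that, and no dose that avoided it, I would need knockdown to get an answer.

Here the wells containing only TPPO stay with vehicle for the whole recording. At this dose, in these cells, the drug has no baseline effect to hide or imitate a block. The usual calculation is appropriate.

For each run, I will average the replicate ratios at 30 minutes and calculate:

Inhibition = 1 − [R(combination) − R(TPPO)]/[R(quinine) − R(vehicle)]

Then I will report the mean and spread across the four runs and plot all four conditions. I will label the result as inhibition of the quinine-evoked SBFI response by 50 μM TPPO, consistent with a TRPM5 contribution. The folder has everything I need.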